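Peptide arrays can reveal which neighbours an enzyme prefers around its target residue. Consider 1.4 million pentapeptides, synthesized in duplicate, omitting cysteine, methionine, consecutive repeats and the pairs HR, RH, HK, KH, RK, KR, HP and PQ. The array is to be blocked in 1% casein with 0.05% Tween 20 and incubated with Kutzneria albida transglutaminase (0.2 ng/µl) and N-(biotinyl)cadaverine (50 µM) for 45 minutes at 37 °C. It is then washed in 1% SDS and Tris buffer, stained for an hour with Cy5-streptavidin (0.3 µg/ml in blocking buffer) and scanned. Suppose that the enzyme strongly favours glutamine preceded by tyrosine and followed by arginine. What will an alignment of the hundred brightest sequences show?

Let's ask what can make a spot bright. We want the enzyme to attach biotinyl-cadaverine to glutamine, but streptavidin also binds certain peptides directly. To take over our top hundred, those would have to rival covalently attached biotin. The classic binding motif is HPQ, and our library omits both HP and PQ. We are also staining with only about 5 nM streptavidin in blocker, far below the micromolar affinities typical of short linear binders. A few sticky aromatic or basic sequences might appear, and a no-enzyme array would identify them, but they shouldn't dominate.

Next we have casein, which is itself a substrate for many transglutaminases. It could become biotinylated and raise the background, or become cross-linked to lysine peptides. To mislead us, that would have to outshine direct labelling of the best substrates. The SDS wash removes adsorbed protein, and cross-linking requires this selective enzyme to accept casein glutamines and then use a tethered lysine in competition with the biotin amine. That is likely to be a minor signal.

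Finally, have we excluded the preferred motif by design? Both YQ and QR are allowed, so YQR is present. It fits in three positions within a pentapeptide, each with roughly 250 to 280 permitted combinations of the other two residues. That gives us roughly 800 sequences, ample to fill the top hundred.

So when we align on glutamine, we should see strong enrichment of tyrosine at −1 and arginine at +1, giving a clear YQR consensus with more variable outer positions. Aligning by position in the pentapeptide could smear this across the three registers. We should also remember that some absences are built in: cysteine and methionine never occur, tyrosine cannot precede YQR, and arginine, lysine and histidine cannot follow it. Those gaps tell us nothing about the enzyme.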